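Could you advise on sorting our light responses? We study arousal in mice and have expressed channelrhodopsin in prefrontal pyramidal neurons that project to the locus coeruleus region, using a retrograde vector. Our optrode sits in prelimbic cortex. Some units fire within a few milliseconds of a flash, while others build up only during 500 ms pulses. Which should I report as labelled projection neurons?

Keep the usual criteria: tag units with prompt, reliable, low-jitter spikes after brief pulses and waveforms matching their spontaneous spikes. Slow responders can count when you record in the locus coeruleus with opsin confined to noradrenergic cells, which appear to inhibit their neighbours. Even there, findings vary between labs and need checking by collision testing. Your electrode is in cortex, where pyramidal cells excite one another, so a gradual rise could be entirely synaptic. Leave those units untagged, and collision-test any whose identity is crucial.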